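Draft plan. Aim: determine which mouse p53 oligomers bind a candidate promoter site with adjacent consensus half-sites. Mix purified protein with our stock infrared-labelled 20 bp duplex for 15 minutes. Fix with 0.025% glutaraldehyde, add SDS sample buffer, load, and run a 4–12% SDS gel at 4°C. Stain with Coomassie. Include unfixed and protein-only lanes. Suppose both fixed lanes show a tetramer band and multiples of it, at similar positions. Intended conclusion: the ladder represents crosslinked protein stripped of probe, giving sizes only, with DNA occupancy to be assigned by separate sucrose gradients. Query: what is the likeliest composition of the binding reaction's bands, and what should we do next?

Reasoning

Will SDS really remove the probe? From unfixed p53, I expect so. Glutaraldehyde reacts poorly with duplex DNA, so I would not count on many covalent links to the probe. But what else does fixation do? It ties together subunits already seated around the DNA and braces their folds. That could keep the duplex trapped without any bond to it. The plan has no heating step, and the gel runs cold. SDS alone does not melt a 20 bp duplex. All of this favours retention.

Do the matching positions argue against it? Hardly. The probe adds about 13 kDa to a tetramer of roughly 175 kDa. Broad crosslinked bands could easily hide that. The protein-only lane shows that p53 can form the ladder alone, but says nothing about occupancy in the other lane.

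Would gradients answer this better? They would separate the oligomers less sharply, and the probe already carries a readable label. Is Coomassie harmless to that readout? No. It fluoresces in the near infrared, so stained protein could pass for probe.

My expectation, held with moderate confidence, is that the bands contain crosslinked tetramers and their multiples with probe still bound to at least some. I would scan the gel for infrared signal before staining, with a fixed probe-only lane added. Then stain and overlay the images. Signal confined to the fixed binding reaction's bands would identify the oligomers carrying DNA, though the larger ones could be products of fixation. Hold the gradients in reserve in case those bands are dark.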